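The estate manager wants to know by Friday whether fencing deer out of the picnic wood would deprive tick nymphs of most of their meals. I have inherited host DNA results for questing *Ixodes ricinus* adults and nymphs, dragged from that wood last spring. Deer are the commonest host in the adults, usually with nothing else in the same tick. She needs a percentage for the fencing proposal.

Her percentage concerns nymphal meals, but each adult has fed twice. Larval host DNA can survive both molts inside midgut cells and may turn up about as often as nymphal host DNA. Since assays often miss meals, a deer-only adult could have fed on deer as a larva. I will label adult detections "larval or nymphal meal, stage unresolved," keeping two-host ticks if controls are clean and cross-hybridization is excluded.

Can I still advise her? Counting each host once per tick, I need deer detections divided by all host detections in adults (A) and in questing nymphs (L), which have fed only as larvae. Assuming comparable cohorts and detectability, the nymphal deer share is about (A − fL)/(1 − f), where f is the larval fraction of adult detections. I will vary f widely, discard values giving negative shares, and write "most" only if deer stay above half throughout.

The carryover evidence is thin and labs disagree, so it may not hold here. I should check by examining local animals for feeding nymphs.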